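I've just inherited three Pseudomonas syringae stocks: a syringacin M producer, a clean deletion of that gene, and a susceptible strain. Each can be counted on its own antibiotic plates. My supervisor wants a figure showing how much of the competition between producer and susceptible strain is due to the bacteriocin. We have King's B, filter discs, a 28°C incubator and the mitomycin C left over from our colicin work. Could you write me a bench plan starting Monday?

Leave out the mitomycin C. It boosts transcription, but the protein probably remains in the cells, so you could get a false negative. What matters most is drying the established mixtures to release the bacteriocin and then letting them grow back.

On Monday, start overnight cultures. Pour King's B plates with a 0.5% agar overlay containing 1 mM CaCl₂, which improves activity. Put saturated MgCl₂ in an airtight box to give about 33% relative humidity.

On Tuesday, wash the cultures and set each to OD600 0.01. Make two 1:1 mixtures, susceptible plus producer and susceptible plus mutant. At 5 pm, pipette 5 µL onto 6 mm discs on the plates and incubate at 28°C. Prepare enough replicates for three harvests and undried controls.

On Wednesday at 9 am, harvest the first set and plate selectively for both strains. Leave the controls moist, and seal the other discs in the box, in an empty, lidless dish, at room temperature. At 1 pm, harvest the second set. Place the remainder on fresh overlay plates at 28°C without rinsing.

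On Thursday at 5 pm, harvest and plate the regrown discs and controls.

For your figure, plot log10(susceptible CFU with mutant / susceptible CFU with producer) for each condition. It should sit near zero for moist discs and above zero after drying and regrowth. You need the mutant comparison because drying kills susceptible cells by itself.

Verify that Wednesday's producer counts fell about 100-fold, changing the drying time if they are far off, and that producer and mutant rebounded equally. If no suppression appears, use a tagged bacteriocin and immunoblot cell-free washes from dried and moist discs, since qPCR cannot show release.

Word the legend cautiously. The method rests on a single strain pair, and drying may also concentrate the protein or increase its uptake.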